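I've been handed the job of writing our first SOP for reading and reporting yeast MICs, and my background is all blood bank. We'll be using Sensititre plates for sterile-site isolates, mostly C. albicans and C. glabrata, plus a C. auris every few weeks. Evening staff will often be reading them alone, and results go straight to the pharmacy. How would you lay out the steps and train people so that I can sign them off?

I'd build a one-page bench procedure around the package insert, with photographs of endpoints.

1. Start with a pure, identified 24-hour culture at 0.5 McFarland.
2. Add 20 µL to 11 mL of YeastOne broth, dispense 100 µL per well within 15 minutes, and streak a purity plate.
3. Seal and incubate at 35°C without CO2 for 24 hours. Read only if the growth control is pink, otherwise reincubate.
4. Read amphotericin at the first blue well. For azoles and echinocandins, use the insert's examples to distinguish inhibition from trailing colour.
5. Interpret by species using CLSI M27M44S, or CDC tentative breakpoints for C. auris. Those can miss FKS1 resistance mutations, so refer C. auris with micafungin or anidulafungin above 0.25 mg/L (a provisional screening value) for sequencing, and tell pharmacy.
6. Report micafungin or anidulafungin, read by colour, and suppress caspofungin, which overcalls resistance in C. glabrata and C. auris. Inhibited C. auris can turn the whole caspofungin row pink. If you ever need that MIC, read such rows at about 50% less growth than the control, an off-label endpoint you must validate first.
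7. Hold skipped wells, mixed growth, unexpected resistance and all C. auris MICs for a second reader, with a named on-call contact. Phone C. auris identifications to the ward and infection control immediately.
8. Run ATCC 22019 and 6258 with each lot and test day, until you qualify for weekly QC.

For sign-off, have each person set up three plates under observation and read twenty blind, including difficult ones. I'd require 90% within one dilution of an experienced reader and no missed holds, then reassess at six months and annually.

Build the holds into your LIS, as you would for an ABO discrepancy.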